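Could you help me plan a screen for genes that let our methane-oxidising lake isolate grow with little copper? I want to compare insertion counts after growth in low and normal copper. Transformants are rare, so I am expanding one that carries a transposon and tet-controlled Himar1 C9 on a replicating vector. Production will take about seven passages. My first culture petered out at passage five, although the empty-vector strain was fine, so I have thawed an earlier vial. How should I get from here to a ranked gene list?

Rebuild the donor with Himar1 E137K under both tet and theophylline riboswitch control before starting the screen. Your lost culture suggests that leaking C9 is destroying plasmids or interrupting essential genes. The thawed cells would probably decline too, and a library from a few survivors would leave many copper genes without mutants to measure.

First, revert position 131 to glutamine and keep lysine at 137. This retains around two-fifths of C9's activity as measured in E. coli, a cost you can cover by inducing more cells. Choose the expression cassette for low background.

Second, passage independent transformants at least seven times under selection, uninduced, alongside empty-vector, transposon-only and transposase-only strains. This is the deciding check, because the design's stability is known from Chlamydia and the cause of C9 failure is inferred. If only the complete construct declines, weaken translation or step down to Q131R alone or wild type.

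Third, try the inducers singly and in combination against an untreated culture. Theophylline may add nothing.

Fourth, expand and induce the stable strains, then sequence both induced and uninduced samples. Score distinct junctions with the chromosome, as plasmid reads can swamp them. A site recurring within one lineage may predate induction, whereas recurrence across independent transformants suggests a hotspot.

Fifth, combine separate inductions until neither more cultures nor deeper sequencing adds many sites.

Finally, wash out the inducers, save a starting sample and grow replicate pools at each copper level for similar numbers of generations. Normalise the chromosomal counts and rank genes by log2(low-copper abundance / normal-copper abundance). Trust depletion shared by several independent insertions, and report genes with too few starting insertions as unresolved.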